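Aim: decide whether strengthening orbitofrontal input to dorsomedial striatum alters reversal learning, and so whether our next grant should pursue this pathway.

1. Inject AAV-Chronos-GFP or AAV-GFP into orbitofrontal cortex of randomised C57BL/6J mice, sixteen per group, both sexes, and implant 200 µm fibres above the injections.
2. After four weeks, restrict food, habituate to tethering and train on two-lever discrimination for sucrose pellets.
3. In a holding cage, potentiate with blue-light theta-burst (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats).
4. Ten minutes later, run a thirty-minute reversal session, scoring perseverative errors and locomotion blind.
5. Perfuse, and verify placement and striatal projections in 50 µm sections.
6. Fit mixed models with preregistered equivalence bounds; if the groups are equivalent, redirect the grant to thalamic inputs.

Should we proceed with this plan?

The result that moves the grant is equivalence, so let's ask what could make these groups look alike. Chronos is fast enough to follow 50 Hz, and four weeks should give adequate expression. The GFP group covers heating, visible light and surgery, while locomotor scoring helps us recognise a general activity change. None of those worries me much.

Now we reach the word "potentiate" in step three. We deliver a light pattern, but nothing measures whether any synapse becomes stronger. Corticostriatal plasticity depends on postsynaptic depolarisation, NMDA receptors and suitably timed dopamine. In a mouse sitting in a holding cage, cortical bursts could produce potentiation, depression or no lasting change. We also need the effect to persist from ten to forty minutes after induction. Histology shows that the axons are present, but says nothing about their strength. Equivalence bounds cannot help either, because a failed induction could give us convincingly equivalent behaviour, and we would abandon a pathway we had never tested.

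Would a positive result be safer? Our fibres sit over orbitofrontal cell bodies, so we recruit local circuits and outputs to amygdala, thalamus and elsewhere along with striatum. A behavioural difference could arise through any of them. Illuminating the striatal terminals would narrow that considerably, although spikes travelling backwards into collaterals would remain a caveat.

I would proceed only after two changes. First, let's move the fibres over dorsomedial striatum. Second, let's run a pilot recording light-evoked striatal synaptic responses before and for at least forty minutes after this exact induction, in awake, trained, food-restricted mice in the holding cage, and make lasting potentiation the condition for starting the behavioural cohort. I cannot say whether this protocol will strengthen the input, but I am confident that, without that measurement, we run a serious risk of redirecting the grant on an uninformative null result.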